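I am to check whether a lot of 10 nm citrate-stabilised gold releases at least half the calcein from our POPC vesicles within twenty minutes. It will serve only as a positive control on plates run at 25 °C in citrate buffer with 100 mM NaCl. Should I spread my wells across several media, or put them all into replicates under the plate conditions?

One component of that buffer is concentrated and never changes, and such components can shape the response they are only meant to support. In plant sections, salty washes can make certain antibodies stain faintly, probably by loosening their grip, so that a plentiful target looks scarce.

My system has its own version. This gold makes phosphocholine vesicles leak in saline but hardly at all in sucrose, and a flat saline blank conceals that dependence. To mislead me, though, it needs a claim about gold alone or about some other medium. I am making neither. The lot will only ever be used in this saline, so any help from salt will be there on every plate.

I'll take the replicates. I'll subtract the buffer blank, scale to Triton lysis, and pass the lot if release reaches half by twenty minutes.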